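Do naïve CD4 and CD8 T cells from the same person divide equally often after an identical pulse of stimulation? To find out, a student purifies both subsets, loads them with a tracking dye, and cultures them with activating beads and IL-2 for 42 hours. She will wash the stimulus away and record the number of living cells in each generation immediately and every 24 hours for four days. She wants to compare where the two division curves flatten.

The usual choice is to block IL-2 and withhold all cytokines, but the cells then die off before the curves can be read reliably.

To see why this matters, start with F founders. Let s be the surviving fraction in founder equivalents, and p_i the share of those in generation i. Each division doubles the count, so N_i = F × s × p_i × 2^i. Dividing by 2^i and normalizing gives p_i = (N_i/2^i)/Σ(N_j/2^j). Mean division is Σ(i × p_i), whose maximum she wants.

Although s cancels algebraically, it determines how many cells are available to estimate p_i. As s approaches zero, the plateau rests on a handful of events.

She must therefore raise s while leaving p_i alone. To do that, she should combine 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab with 31.6 U/mL IL-2 after washing. The cytokine outstrips neutralization, yet during CD25 blockade it sustains the cells without lengthening their burst.

Evidence for these amounts is limited. For each subset, she should confirm higher late survival than with antibodies alone and matching means wherever both are measurable, reducing IL-2 if division increases.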